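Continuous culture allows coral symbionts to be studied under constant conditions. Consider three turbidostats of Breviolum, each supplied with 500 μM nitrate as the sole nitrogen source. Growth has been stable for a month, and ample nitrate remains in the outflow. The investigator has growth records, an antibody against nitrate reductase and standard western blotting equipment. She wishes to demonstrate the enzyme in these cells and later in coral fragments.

Blotting the outflow directly is likely to disappoint. Symbiodiniaceae growing steadily on plentiful nitrate often show little or no nitrate reductase (NR). A small enzyme pool may suffice for growth, although that explanation is untested. The protein accumulates strongly when starved cells meet nitrate again, so the essential task is to arrange that encounter.

1. Withdraw cells from each vessel and save a replete sample. Transfer the remainder to nitrogen-free medium for four days.
2. Sample the depleted baseline. Divide each culture among 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. Keep ammonium out of the nitrate flasks, because it suppresses induction.
3. Illuminate at about 150 μmol photons per square metre per second, since darkness weakens the response.
4. Harvest at three and six hours. Process promptly, as the band can disappear within hours of nitrate removal.
5. Blot alongside purified plant NR and an induced culture extract. Divide the background-corrected band near 110 kDa by the cytochrome f band near 32 kDa.
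6. Confirm band identity by peptide competition or mass spectrometry.

If both positive controls and the loading control work, a blank replete lane probably reflects low abundance. Blank purified NR calls for troubleshooting the blot. If purified NR appears but induced cells are blank, check induction, extraction and antibody recognition.

For corals, stop feeding two weeks beforehand, hold them in nitrogen-depleted seawater for 24 hours, and add 50 μM nitrate. Sample at zero, three and six hours, expecting a weak band at three that fades by six. Freshly isolated symbionts give stronger signals. Unenriched seawater can also yield a band, making it an unreliable negative control.

These conditions rest on few strains and corals, at nitrate levels far above those on reefs, so pilot the timings for a low baseline and a reproducible rise. Transcripts often stay flat and cannot verify induction. Claims about assimilation require activity or isotope measurements.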